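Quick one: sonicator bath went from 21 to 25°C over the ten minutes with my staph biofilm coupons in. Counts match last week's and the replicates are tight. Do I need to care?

No, carry on. A rise from 21 to 25°C is normal for ten minutes of sonication and is well below anything that would heat-stress staph. It's also too brief for meaningful growth, and your counts give no hint of trouble.

The bath can keep warming over back-to-back batches, so start each at about the same temperature and swap the water if it gets above roughly 30°C. Give fresh water five to ten minutes of degassing before the coupons go in.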